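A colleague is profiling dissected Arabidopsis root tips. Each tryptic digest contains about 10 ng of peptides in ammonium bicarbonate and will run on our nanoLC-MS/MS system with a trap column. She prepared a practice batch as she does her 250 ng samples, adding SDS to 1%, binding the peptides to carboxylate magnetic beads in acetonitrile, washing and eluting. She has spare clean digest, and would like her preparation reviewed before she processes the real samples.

The main change is to replace the SDS with mixed-length polyethylene glycol (PEG), added before the beads.

The amount of SDS that this clean-up, SP2, can handle falls with peptide input. Even 5% is manageable at 250 ng, but at 10 ng she should expect 1% to broaden peaks and cost about three quarters of her identifications. Dropping to 0.1% SDS is tolerable but gains little, and using no additive loses peptides, probably through adsorption. PEG at 0.01–0.1%, despite its reputation as a contaminant, can more than offset those losses when a trap is used.

She should proceed as follows.

1. Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000.
2. Add 0.75 µL to 14.25 µL of digest, giving 0.1%.
3. Add 6 µL of washed carboxylate beads at 50 µg/µL, with hydrophilic and hydrophobic types mixed 1:1.
4. Add 399 µL of acetonitrile to reach 95%. Pipette to mix, wait 5 minutes, magnetize for 2 minutes and discard the liquid.
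5. Wash twice by resuspending in 500 µL of acetonitrile.
6. Elute twice with 54 µL of 2% acetonitrile. Spin the pooled eluates at 20,000 × g for 10 minutes and keep the supernatant.
7. Concentrate and acidify, including 0.001% PEG 20,000 in the final vial.

The supporting evidence is limited, and long-term instrument effects are unknown. She should first process 10 ng portions of her spare digest with 0, 0.01 and 0.1% PEG in triplicate, alongside unprocessed portions, and plot peak widths and log2 intensity ratios against retention time. Late losses suggest poor hydrophobic peptide recovery, while broad or shifted peaks in the practice batch would suggest leftover SDS. The root tips should get the lowest PEG concentration that delivers the full benefit.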